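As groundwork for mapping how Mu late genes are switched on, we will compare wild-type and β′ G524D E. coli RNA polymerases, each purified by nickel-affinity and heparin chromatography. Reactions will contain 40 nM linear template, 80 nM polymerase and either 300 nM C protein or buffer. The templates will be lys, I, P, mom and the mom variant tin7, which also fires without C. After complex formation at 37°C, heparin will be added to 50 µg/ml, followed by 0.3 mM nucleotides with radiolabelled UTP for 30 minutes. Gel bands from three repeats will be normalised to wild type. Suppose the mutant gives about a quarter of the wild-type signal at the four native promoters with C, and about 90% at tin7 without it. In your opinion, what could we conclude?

Let's start with what a band measures. Heparin captures free polymerase, so we are essentially counting complexes that formed beforehand, survived the challenge and escaped to make full-length RNA in one round. A loss at any of those steps weakens the band.

Could we simply have a poorer mutant preparation? If C had nothing to do with it, we would expect tin7 to fall along with the others, yet it holds at 90%. Template saturation could hide a modest shortage of active enzyme, but we have only two polymerases per template. With a quarter as much active enzyme, we would have at most 20 nM for 40 nM DNA, making a nearly normal tin7 signal unlikely. General heparin sensitivity or poor elongation should also show at tin7.

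We might also wonder whether tin7 is an unusually forgiving promoter that hides a weakness in initiation. That could contribute, but tin7 is a close variant of mom, making it a well-matched control, and the loss appears at all four different C-dependent promoters. Their shared need for C is the simplest explanation.

So we can conclude that G524D selectively impairs C-activated transcription, by about fourfold, while leaving C-independent transcription at tin7 largely intact. We cannot yet say that residue 524 contacts C, or whether recruitment, open-complex formation or promoter escape fails. Binding, promoter-opening and abortive-transcript assays would separate those steps.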